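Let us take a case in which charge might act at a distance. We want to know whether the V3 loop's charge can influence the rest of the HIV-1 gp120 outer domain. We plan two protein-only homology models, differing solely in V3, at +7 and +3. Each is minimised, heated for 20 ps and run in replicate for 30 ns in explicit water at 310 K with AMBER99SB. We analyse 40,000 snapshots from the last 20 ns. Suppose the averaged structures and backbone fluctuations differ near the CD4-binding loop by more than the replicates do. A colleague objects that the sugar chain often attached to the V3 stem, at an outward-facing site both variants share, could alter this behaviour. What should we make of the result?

We should take it as evidence that, in these models, changing V3's charge can alter the structure and motion of a distant part of the outer domain. The missing sugar chain does not overturn that.

We have changed only V3, treated both models identically, and found a difference larger than the variation between replicates. Could leaving out the glycan have created it? The glycan is absent from both models, so its absence cannot by itself make them differ. To erase the effect in the glycosylated protein, it would have to block the route by which V3 acts, for instance by clamping the loop or covering the surface it contacts. A flexible chain pointing into solvent from the same site in both variants is more likely to damp local motion and adjust the size of the effect, and the four-unit charge difference would remain.

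We therefore report that V3 can influence the region around the CD4-binding loop on this timescale, describing the magnitudes as those of the protein-only models.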